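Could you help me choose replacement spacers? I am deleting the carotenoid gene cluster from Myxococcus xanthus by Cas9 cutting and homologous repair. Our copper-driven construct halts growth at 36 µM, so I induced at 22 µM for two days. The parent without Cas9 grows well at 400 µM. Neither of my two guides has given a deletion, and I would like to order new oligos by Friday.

Hold the order until you have tried a short, strong induction. Your 22 µM treatment may have supplied too little Cas9 for these guides. Although 36 µM prevents sustained growth, cells can survive several times that level briefly and recover afterwards. Grow both strains without inducer, wash them, and give 180 µM copper, well within your parent's tolerance, for four hours, roughly one generation. Plate in copper-free soft agar and screen after five to seven days. Support comes from only one locus, so run your old condition alongside. Redesign if a few hundred pulsed colonies yield nothing.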